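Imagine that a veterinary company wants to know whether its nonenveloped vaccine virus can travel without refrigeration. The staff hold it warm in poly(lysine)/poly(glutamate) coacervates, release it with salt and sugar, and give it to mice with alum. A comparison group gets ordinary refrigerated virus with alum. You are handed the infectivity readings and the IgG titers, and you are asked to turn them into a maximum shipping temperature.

These titers arise from everything in the syringe, and one group's syringes also held polypeptides and release solution. Expect that group to make less IgG even with no warming and full infectivity. Although polycations can be adjuvants, here they more likely interfere, perhaps by covering epitopes or competing for alum. Blame the whole gap on heat, and you may order colder trucks that cannot close it.

So, before setting a temperature, request an unheated comparison. You want free virus in buffer, in release solution, and in release solution with polypeptides, alongside recovered virus and a polypeptide-only control. Hold antigen and alum doses constant. Titrate IgG against native virus, and divide the recovered group's geometric mean by the free group's. Call the response preserved only if the lower confidence limit beats a margin fixed in advance.

Then compare warmed with unwarmed coacervates to isolate heat. The evidence for the formulation penalty is narrow and its cause is unsettled, so its size must come from your own unheated groups.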